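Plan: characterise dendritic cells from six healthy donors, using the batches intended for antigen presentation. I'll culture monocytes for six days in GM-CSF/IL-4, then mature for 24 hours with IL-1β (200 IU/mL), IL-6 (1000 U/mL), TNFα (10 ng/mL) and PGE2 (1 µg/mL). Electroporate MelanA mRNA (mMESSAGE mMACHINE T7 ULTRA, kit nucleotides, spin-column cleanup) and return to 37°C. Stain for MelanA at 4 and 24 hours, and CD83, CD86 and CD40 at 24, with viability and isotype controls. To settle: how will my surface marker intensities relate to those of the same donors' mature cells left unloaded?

The transcript contains unmodified uridine, and a spin column will not remove the double-stranded by-products of T7 transcription. In principle, it could therefore stimulate RIG-I, MDA5 or endosomal Toll-like receptors as well as supply antigen. To alter this comparison, though, that stimulus would have to move CD83, CD86 and CD40 appreciably beyond where maturation has already put them.

There is little room for that here. By electroporation, the cells will have spent 24 hours in IL-1β, IL-6, TNFα and PGE2, and all three markers should be high and near their plateau. The RNA is also largely capped and polyadenylated, making it a much weaker stimulus than a deliberate agonist such as poly(I:C). RNA sensing would deserve more weight if I were loading immature cells or measuring type I interferon, but it is unlikely to shift these mature surface markers much.

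I expect the loaded cells to have about the same CD83, CD86 and CD40 intensities as each donor's unloaded mature cells, with differences within a donor smaller than those between donors. I'll compare median intensities on live cells as six pairs, stained at the same time. The clear difference should be intracellular MelanA, which should be readily detectable at 4 hours and lower by 24 as the RNA and protein turn over. The batches should go into the presentation assays with their mature phenotype intact.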